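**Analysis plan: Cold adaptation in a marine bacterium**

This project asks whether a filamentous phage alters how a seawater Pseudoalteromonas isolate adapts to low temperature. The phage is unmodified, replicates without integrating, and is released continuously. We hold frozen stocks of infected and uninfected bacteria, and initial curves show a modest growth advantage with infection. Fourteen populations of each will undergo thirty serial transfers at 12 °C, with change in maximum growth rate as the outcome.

Dilution alone can eliminate a chronic phage from most lines, even one that aids growth. At each transfer, both groups will therefore receive uninfected ancestor freshly grown from frozen stock. About 1% of transferred cells can suffice for M13, but this may not generalize, so we will pilot 0%, 1% and 10% and use the lowest that preserves phage.

Because rapid growth can survive phage loss, infection status will come from spotting every population's filtrate on ancestral lawns every five transfers, with PCR after negative results. Lines that stop producing phage will be reported separately.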